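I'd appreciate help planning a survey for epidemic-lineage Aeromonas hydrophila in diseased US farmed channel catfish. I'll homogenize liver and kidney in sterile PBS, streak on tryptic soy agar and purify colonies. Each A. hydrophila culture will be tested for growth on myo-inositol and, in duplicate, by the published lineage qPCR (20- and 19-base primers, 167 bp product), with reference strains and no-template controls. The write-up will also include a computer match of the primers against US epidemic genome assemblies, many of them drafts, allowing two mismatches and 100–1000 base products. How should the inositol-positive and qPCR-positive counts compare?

The two tests detect separate features of the same lineage. Epidemic isolates carry a myo-inositol utilization pathway that most other A. hydrophila lack, while the qPCR amplifies a short lineage-associated sequence. The US epidemic isolates are closely related, so they should generally share both features, and purified colonies provide ample template.

Could the primers miss some of them? That would require loss of the target or substantial changes at a primer site, especially near its 3′ end, which should be uncommon in such a clonal group. Your computer match may return no product for some drafts, but a target that falls in an assembly gap or across two contigs will do that even when it is intact in the bacterium. Such a miss is weak evidence of assay failure, and you can resolve it by searching the raw reads. Your qPCR uses the actual DNA, so assembly gaps cannot affect its count.

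The inositol-positive and qPCR-positive counts should therefore be the same or very nearly so, with the same cultures positive in both tests and non-epidemic cultures generally negative in both. Report the results as a two-by-two table to show that agreement isolate by isolate. If an occasional culture disagrees, check its purity and identity and repeat both tests. With the reference strains and no-template controls behaving properly, you can count the double positives as epidemic-lineage isolates.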